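Smad6 mRNA is injected to show what a sea urchin embryo does without BMP signaling. Slightly too much also suppresses genes controlled by Nodal, probably through related machinery. Tissue that both signals normally restrict then spreads across the embryo's surface, making BMP seem more important than it is.

DL-AP5 is supposed to show what neurons do without NMDA receptors. In mild acid it also strengthens currents through an acid-sensing channel, possibly hiding protection from injury. With either reagent, two effects arrive as a single result. Users of our microscopy service may face a related decision.

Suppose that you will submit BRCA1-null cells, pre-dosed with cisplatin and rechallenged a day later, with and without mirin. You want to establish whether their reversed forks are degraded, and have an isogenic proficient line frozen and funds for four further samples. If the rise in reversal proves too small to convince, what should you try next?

More inhibitor or more counting might sharpen the difference, but it would still combine everything the inhibitor does. Fork degradation stands where BMP and the NMDA receptor stood, and gap-forming repriming is the neighbor. Mirin makes gaps behind forks less frequent and may channel repriming forks into reversal, so a stronger rescue could persuade you of degradation that scarcely occurs. Titration helps with Smad6, and a pure isomer with AP5, but here MRE11 itself acts in both pathways.

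Because even a clear rescue cannot separate loss from rare formation, we advise running fibers next. Use IdU for 20 minutes and CldU plus cisplatin for 60. Challenge alone should give about 30% mirin-sensitive shortening of IdU tracts. Then send us four mirin-free samples: deficient and proficient cells, each challenged with and without pre-dosing. We will score reversal and internal gaps. If pre-dosing leaves tracts intact, raises gaps and lowers reversal in proficient cells, report support for suppressed formation.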